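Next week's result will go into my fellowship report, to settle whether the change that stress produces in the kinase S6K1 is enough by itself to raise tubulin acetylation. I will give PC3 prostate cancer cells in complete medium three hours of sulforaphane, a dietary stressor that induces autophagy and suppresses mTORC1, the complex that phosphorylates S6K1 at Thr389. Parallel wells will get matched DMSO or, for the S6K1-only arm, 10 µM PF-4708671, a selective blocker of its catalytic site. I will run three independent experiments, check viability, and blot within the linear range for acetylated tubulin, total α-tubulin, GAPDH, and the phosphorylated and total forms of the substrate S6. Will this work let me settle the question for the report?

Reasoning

Sulforaphane is an electrophile with many targets, and it can lower the activity of HDAC6, the main tubulin deacetylase. A rise in acetylation in that arm therefore cannot be assigned to S6K1, so the claim of sufficiency rests on the inhibitor arm. Solvent, cell death and loading are unlikely to mislead there, given matched DMSO, viability checks and linear-range blots for total tubulin.

S6 is also phosphorylated by S6K2, which PF-4708671 largely spares. Some phospho-S6 may consequently persist, but a clear fall would still show that the drug had worked.

The harder question is whether the drug puts S6K1 into the same state as stress does. Suppressing mTORC1 leaves the kinase dephosphorylated at Thr389. PF-4708671 blocks catalysis, but it is known to increase Thr389 phosphorylation. Both treatments should thus lower phospho-S6 while pushing the kinase's own modification in opposite directions, and the planned blots would not reveal this. Thr389 governs binding as well as activity: dephosphorylated S6K1 associates with the eIF3 complex, for example, and phosphorylation releases it. If acetylation depends on an interaction made by the dephosphorylated protein, the inhibitor could do nothing even though the stress-induced change is sufficient. A positive result would support the narrower claim that losing catalytic activity raises acetylation, but a negative one would be ambiguous.

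As designed, the work cannot be relied on to settle the question. The mismatch at Thr389 is very likely, although its importance for tubulin is uncertain. Sufficiency should be tested by depleting endogenous S6K1 in unstressed PC3 cells and comparing re-expressed, non-phosphorylatable T389A with wild-type protein at matched levels, alongside an empty vector. Phospho-Thr389 and total S6K1 should also be blotted in every arm, including next week's, to establish which state each treatment produces. Until the mutant comparison is done, the fellowship report should describe the result only as a test of catalytic inhibition.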